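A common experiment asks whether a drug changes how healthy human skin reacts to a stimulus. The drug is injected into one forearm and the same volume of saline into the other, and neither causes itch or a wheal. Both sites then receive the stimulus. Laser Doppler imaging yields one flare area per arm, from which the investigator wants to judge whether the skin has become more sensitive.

The usual analysis reads the difference between arms as altered sensitivity, which wrongly assumes that a symptom-free drug leaves perfusion alone. Nociceptor activity too weak to feel may dilate vessels, and a solution may also act on them directly.

Let S be the area caused by injecting saline, D the drug's extra area, C the stimulus's contribution, and I the drug's modification of that contribution. If areas add, the control arm shows S + C and the treated arm shows S + D + C + I. Their difference is D + I, so these two measurements cannot isolate I.

The background can be large. For 100 µl, S is around 3 cm², and for 1 mg furosemide, D is around 3–4 cm².

Two unstimulated sites, scanned at the same delay, supply S and S + D. It follows that I = (drug with stimulus − saline with stimulus) − (drug alone − saline alone).

Overlap makes additivity only an approximation. Evidence across laboratories is also inconsistent, so measure D yourself before interpreting I.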